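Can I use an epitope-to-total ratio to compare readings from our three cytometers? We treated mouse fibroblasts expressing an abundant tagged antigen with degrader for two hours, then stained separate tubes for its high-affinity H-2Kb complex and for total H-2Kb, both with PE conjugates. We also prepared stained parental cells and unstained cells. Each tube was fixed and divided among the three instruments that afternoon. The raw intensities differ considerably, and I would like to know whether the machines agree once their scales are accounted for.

Yes, divide the background-corrected epitope signal by the background-corrected total H-2Kb signal and compare that ratio across instruments.

The ratio becomes misleading when the samples being compared differ in peptide supply. Degrading an abundant protein with a strong epitope can increase the surface total of its presenting allotype, so normalizing a degrader-versus-vehicle comparison can cancel part of a real response. Your comparison uses portions of the same fixed tubes. Every instrument sees cells with the same treatment history, and whatever the degrader did to H-2Kb is identical in all three portions. Since both antibodies carry PE, a difference in detector gain should scale both signals equally.

You can proceed in the ordinary way.

1. Apply equivalent scatter and singlet gates on each cytometer, and collect similar numbers of cells.
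2. Keep the PE settings constant across tubes on a given instrument. Confirm that the signals lie within its linear range, because saturation would distort the ratio.
3. Export median fluorescence in linear units for every tube.
4. Subtract the median of parental cells stained with the complex-specific antibody from the epitope median. Subtract the unstained median from the total H-2Kb median, since parental cells have H-2Kb of their own. Always use backgrounds recorded on the same machine.
5. Divide the corrected epitope value by the corrected total for each instrument.
6. Acquire each tube a few times, and compare the differences between instruments with the spread among those repeats. Keep the tubes cold and dark between runs.

If the ratios agree within that spread, the raw differences are consistent with simple scaling. If one machine stands apart, check its linearity, its sensitivity to dim signals and your gates. Treat the ratio as a relative index, because the two antibodies can differ in affinity and labeling and it does not give the fraction of H-2Kb occupied.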